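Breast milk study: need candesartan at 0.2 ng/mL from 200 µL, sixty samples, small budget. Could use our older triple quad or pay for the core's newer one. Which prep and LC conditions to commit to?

I'd develop on your older instrument, and pay for the core only if extracted 0.2 ng/mL spikes miss 20% precision and accuracy.

Add deuterated candesartan to 200 µL milk, precipitate with 600 µL acetonitrile, and dilute the supernatant fivefold with dilute ammonia. Load onto 30 mg mixed-mode anion exchange cartridges, wash with water then methanol to remove lipids, and elute with 2% formic acid in methanol. Dry, reconstitute in 80 µL of 40% methanol and inject 15 µL, giving up to 7.5 pg.

Use a 50 × 2.1 mm C18 at 0.4 mL/min, running 25 to 95% methanol against 1 mM aqueous ammonium fluoride over four minutes, plus a two-minute wash. Monitor positive 441 to 263. Fluoride can give sartans roughly ten times the signal they give with formic acid. The gain depends on the sartan and source, so check against 0.1% formic acid before committing, flushing between additives and allowing for retention shifts.

Acidified MTBE extraction with a hexane defat is cheaper, provided matrix effects pass in six donors' milk.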